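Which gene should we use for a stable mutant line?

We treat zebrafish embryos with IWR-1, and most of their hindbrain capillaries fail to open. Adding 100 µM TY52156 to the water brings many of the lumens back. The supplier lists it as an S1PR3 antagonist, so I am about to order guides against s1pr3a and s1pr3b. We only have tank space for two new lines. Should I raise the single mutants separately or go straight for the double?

Best answer: Put s1pr1 first. The supplier's label describes mammalian receptors. In zebrafish embryos, 100 µM TY52156 behaves as a selective S1pr1 blocker, so you could spend months raising the wrong mutants. Brain capillaries also express s1pr1 and s1pr5a, with very little s1pr3b.

That assignment rests on limited rescue evidence without binding data, so check it before committing tanks. Inject separate groups of one-cell embryos with zebrafish s1pr1 mRNA (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg). Adjust each amount until it gives a reproducible defect. Split every group between TY52156 and vehicle from 5.5 to 24 hours post fertilization, then compare the fractions affected. Blocking a receptor should reduce the defects caused by its excess. To say anything about s1pr3b, you would need to titrate and test that mRNA too.

If only the s1pr1 group is rescued, make transient s1pr1 CRISPR knockouts and expose them to IWR-1. Even partial recovery of lumens would support raising that line.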